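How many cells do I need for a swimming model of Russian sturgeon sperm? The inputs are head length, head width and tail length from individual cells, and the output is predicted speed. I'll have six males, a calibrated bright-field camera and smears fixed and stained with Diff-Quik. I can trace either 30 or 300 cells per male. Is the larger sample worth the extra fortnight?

Best answer: Your model treats the shape on a processed slide as the shape that swims. Replication can't test that assumption. More measurements reduce random scatter, but any change that processing imposes on the cells stays in the average, now with a narrower confidence interval around it.

For these sperm, the change comes from Diff-Quik, which enlarges the heads even though they have been fixed. The model would assign too much drag to the head and, other things being equal, predict too low a speed. You would also struggle to find the tails. Tracing 300 cells would cure neither problem, and there is no established correction factor or explanation for the swelling.

Put your effort into the slides. No Diff-Quik timing tested so far preserves the head while showing the tail clearly, and plain eosin is no escape. Spermac shows both, and its dimensions are close to those obtained by electron microscopy. Immerse smears in the kit's fixative for 5 minutes, air-dry at 37 °C for 15, then stain for 1 minute each in A, B and C, with tap-water washes. Check a few for rounded heads, then trace about 30 cells per male at 1000×. Let the scatter among those tell you whether you need more.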